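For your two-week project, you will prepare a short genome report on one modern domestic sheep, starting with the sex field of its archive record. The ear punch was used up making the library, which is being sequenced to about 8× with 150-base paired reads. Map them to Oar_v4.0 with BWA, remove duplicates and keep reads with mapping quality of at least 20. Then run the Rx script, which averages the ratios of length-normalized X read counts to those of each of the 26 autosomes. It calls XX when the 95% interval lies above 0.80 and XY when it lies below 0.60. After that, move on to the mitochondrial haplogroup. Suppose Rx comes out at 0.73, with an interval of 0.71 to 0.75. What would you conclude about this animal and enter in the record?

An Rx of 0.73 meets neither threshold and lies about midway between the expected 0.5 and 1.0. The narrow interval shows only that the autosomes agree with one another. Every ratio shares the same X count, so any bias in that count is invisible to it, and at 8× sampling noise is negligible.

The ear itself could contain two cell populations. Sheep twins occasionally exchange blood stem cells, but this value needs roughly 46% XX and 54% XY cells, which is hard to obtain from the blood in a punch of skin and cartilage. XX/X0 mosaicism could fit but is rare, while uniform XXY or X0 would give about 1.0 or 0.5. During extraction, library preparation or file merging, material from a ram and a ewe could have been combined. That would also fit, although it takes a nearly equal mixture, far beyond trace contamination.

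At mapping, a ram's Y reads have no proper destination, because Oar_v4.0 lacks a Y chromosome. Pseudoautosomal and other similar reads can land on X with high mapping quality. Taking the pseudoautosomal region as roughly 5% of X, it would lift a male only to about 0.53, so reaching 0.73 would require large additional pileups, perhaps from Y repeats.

The remaining candidate is a normal ewe whose X is undercounted, and that possibility exposes an assumption behind the mixture figures. They take pure female and male samples to score 1.0 and 0.5, yet no sheep of known sex has been run to anchor that scale. If the female end sits lower, there may be no intermediate dosage to explain.

Reasoning from one animal cannot locate either end. Experimental measurements on Oar_v4.0, though still few, indicate that both sexes score low under this processing, with females near 0.75 and males near 0.4. Shortcomings of the assembly are suspected, but the cause is unproven. The script's 0.80 threshold therefore lies above a typical ewe, and 0.73 is no evidence of mixed material or unusual chromosomes. Putting a few archived ewes and rams through the identical pipeline is a small check, and it should place this animal among the ewes.

The thresholds belong in the gap between those groups, calling XX when the whole interval exceeds 0.65 and XY when it is below 0.50. They would need recalibrating for another reference or filter. The entry should read "female (XX), Rx 0.73, 95% interval 0.71 to 0.75, using thresholds adjusted for Oar_v4.0," and the mitochondrial analysis can proceed.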